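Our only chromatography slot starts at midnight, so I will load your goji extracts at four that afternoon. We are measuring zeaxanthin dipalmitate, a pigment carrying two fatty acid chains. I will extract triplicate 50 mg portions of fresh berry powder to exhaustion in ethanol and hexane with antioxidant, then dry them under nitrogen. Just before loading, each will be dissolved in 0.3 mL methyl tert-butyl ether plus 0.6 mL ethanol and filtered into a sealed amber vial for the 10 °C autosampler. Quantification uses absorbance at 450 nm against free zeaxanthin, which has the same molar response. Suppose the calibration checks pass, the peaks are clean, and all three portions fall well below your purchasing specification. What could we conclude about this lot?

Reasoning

Goji contains very roughly 0.3 to 3 mg of zeaxanthin dipalmitate per gram, depending on quality and water content. A 50 mg portion therefore supplies 15 to 150 µg, giving about 0.02 to 0.17 mg/mL in the vial. Exhaustive extraction with ethanol and hexane should recover nearly all of it, and oxidation should be minor with antioxidant, nitrogen drying and cool amber vials.

Calibration against free zeaxanthin is sound on a molar basis. The ester weighs about 1,045 g/mol against 569, so a mass result needs a factor of 1.84, but that is routine arithmetic.

Keeping the pigment dissolved is less certain. With both hydroxyl groups capped by long fatty chains, it dissolves poorly in ethanol, which makes up two thirds of the solvent. Beta-carotene offers a rough guide, dissolving at around 0.03 mg/mL in ethanol and 1 mg/mL in the ether. Interpolating logarithmically gives about 0.1 mg/mL for this mixture, and cooling to 10 °C might halve that. The ester's actual limit may differ, but a good lot could plausibly exceed it two or three times over.

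The vials then wait at least eight hours, long enough for an initially clear filtrate to deposit crystals. The needle would sample only what remains dissolved. Peaks would still be clean, all three portions could fall to the same low value, and the more polar standard would not reveal the loss.

The result would not yet show that the lot fails, because precipitation in the autosampler is a substantial risk, though not a certainty. The extracts should be kept dry and cold, then dissolved just before injection, with one also run at a tenfold dilution in ether-rich solvent made before filtering. If both readings agree after correction and remain below specification, rejecting the lot would be justified.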